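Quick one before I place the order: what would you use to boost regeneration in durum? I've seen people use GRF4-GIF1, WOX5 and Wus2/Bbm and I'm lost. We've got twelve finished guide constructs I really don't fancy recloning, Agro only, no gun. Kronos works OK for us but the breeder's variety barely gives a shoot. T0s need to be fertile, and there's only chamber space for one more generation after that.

I'd order GRF4-GIF1, which works in durum and gives fertile plants without excision. Put it in a separate Agrobacterium strain so your twelve constructs stay untouched.

1. Mix it 1:1 with each guide strain, and select for the guide construct, ideally with a different marker on the booster.
2. Pilot one construct on about 100 embryos of the breeder's variety, with and without the booster, alongside Kronos. Only some shoots will get both T-DNAs, so allow extra embryos.
3. Genotype T0s for edits and keep several independent lines, since the T-DNAs can integrate together. Screen T1 seedlings in trays and grow on only edited, transgene-free ones.

WOX5 is my fallback if that variety still won't shoot. After that, pilot a separate Wus2/Bbm strain, which is less certain in durum. Choose a strong Wus2 promoter such as PLTP, since WUS must reach neighbouring cells, and discard T0s carrying the morphogenes, because retained copies can cost you fertility.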